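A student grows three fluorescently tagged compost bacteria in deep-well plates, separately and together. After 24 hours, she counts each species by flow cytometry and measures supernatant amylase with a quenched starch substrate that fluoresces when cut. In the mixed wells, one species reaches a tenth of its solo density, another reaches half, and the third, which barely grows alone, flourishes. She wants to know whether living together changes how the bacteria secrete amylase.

**1. Can she predict the mixture from monoculture activity per cell multiplied by the cytometer counts?**

She can only if activity is proportional to density. Accumulated enzyme can level off, following V(n) = un/(K + n), where n is final density, u is the plateau and K is the half-saturation density. Per-cell scaling then gives (K + n_mix)/(K + n_alone) times the correct contribution. If the species that fell tenfold remains on its plateau, she would credit it with about a tenth of its enzyme and mistake the rest for stimulation. The flourishing species could be greatly overcredited.

**2. What should she measure?**

She needs activity against final density for all three species grown alone, spanning their solo and mixed counts at a fixed harvest time and starting starch concentration. She should use initial fluorescence slopes, since fractions degraded do not add, and confirm that blended supernatants give additive rates after allowing for dilution. Enzyme synergy or mutual destruction rules out this analysis.

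To raise the poor grower's density, she can add graded doses of partners' spent medium, starting around 1:40 to 1:10. A 30 kDa ultrafilter removes amylases above 50 kDa, and the filtrate must test inactive. Different donors should give one curve, or density alone does not determine output.

**3. How does she reach a conclusion?**

She fits each species' curve and compares it with a proportional fit, because saturation is documented in only a few organisms. Summing the curves at mixed densities gives P, and summing them at solo densities gives S. She checks S against the plain sum of measured monoculture activities, a benchmark that may predict just as well.

For observed activity O, she reports both P − S, the population effect, and O − P, the apparent secretion change, with fitting and counting errors propagated. The two can partly cancel. The second also contains calibration error, so it does not prove regulation.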